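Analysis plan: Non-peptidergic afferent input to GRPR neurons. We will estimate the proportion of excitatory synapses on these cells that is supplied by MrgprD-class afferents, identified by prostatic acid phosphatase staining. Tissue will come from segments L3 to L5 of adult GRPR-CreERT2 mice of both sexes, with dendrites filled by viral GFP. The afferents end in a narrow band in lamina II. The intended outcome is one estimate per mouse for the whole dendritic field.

Synapses will be defined by Cre-dependent PSD95-tagRFP, delivered virally with the fill. Homer will not define the denominator, because it is scarcely detectable at many GRPR neuron synapses even in well-stained tissue, and those omitted may have different sources from those detected.

Only dendrites expressing both constructs will qualify. An observer unable to see the afferent channel will select the tagged punctum nearest the centre of each 3 µm grid square. At least 100 will be taken per region within the band, from several regions and sections per animal, before appositions are scored.

The overall fraction will equal (apposed puncta ÷ sampled puncta) × (share of all the cells' tagged puncta within the band). The second term accounts for dendrites extending beyond the afferents.

We will report the percentage of tagged sites lacking Homer in a subset of sections. Glutamatergic bouton apposition and spine density relative to fill-only animals will serve as checks on overexpression. We will not claim that the tag detects every synapse.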